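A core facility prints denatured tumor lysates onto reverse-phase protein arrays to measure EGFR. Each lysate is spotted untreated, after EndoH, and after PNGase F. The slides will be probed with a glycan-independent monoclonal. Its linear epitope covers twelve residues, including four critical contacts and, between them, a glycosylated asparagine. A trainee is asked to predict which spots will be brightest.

Each spot's brightness comes from bound antibody, so it reflects both protein amount and recognition.

1. Will PNGase F spots be brightest? They could be blank. The enzyme changes that asparagine into aspartate, whose charge may disrupt neighboring contacts even though the sugar is unnecessary.

2. Why might EndoH spots remain visible? EndoH keeps the asparagine intact, leaving one sugar where it cuts.

3. How would you check, given how sparse the evidence is? Probe a replicate slide with a validated antibody against EGFR's cytoplasmic region. Signal there, at spots otherwise blank, indicates failed recognition.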